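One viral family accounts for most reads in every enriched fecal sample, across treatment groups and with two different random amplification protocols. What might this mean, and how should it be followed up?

My best bet is a bias that both protocols share, exaggerating a family that really is common. If it is Microviridae or another small circular ssDNA group, phi29 favors it through rolling circle amplification, while tagged random priming (SISPA) can favor it because single strands are available to prime when dsDNA is poorly denatured. Even tagged reverse transcription taken straight into PCR, with no second-strand step, can leave Microviridae as dominant as phi29 does. Agreement between the two therefore doesn't establish true abundance. SISPA may not behave this way in every lab, so check yours with the spikes below.

Next comes the shared enrichment, since filtration can lose large virions and chloroform damages enveloped ones. The dominance could also be real, or dietary if these are plant viruses such as Virgaviridae. Finally, consider reagent contamination or misclassification, especially Illumina's PhiX control, which is itself in Microviridae.

Start with the existing data. Remove PhiX, assemble, and map samples and blanks back to the dominant contigs. Near-identical sequences everywhere, including blanks, suggest contamination and call for fresh reagents. Different strains in different individuals suggest real residents, although cohoused animals often share them. Check the family's share of all reads too, because it may only dominate the small fraction your database recognizes. Running geNomad on the contigs helps recover the rest.

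Then take six to eight samples and a blank, and spike in known amounts of ssDNA and dsDNA phages, such as M13 and lambda. Measure the spikes and top contigs by qPCR before enrichment, after extraction and after amplification. The step where the ratios jump is the one to fix. For amplification bias, make libraries directly from extract with a kit that captures both strand types, such as xGen ssDNA & Low-Input. For enrichment losses, use 0.45 µm filters and omit chloroform. An RNA family needs RT-qPCR and a spike such as MS2.

If the ratios hold, accept the dominance and compare strains and absolute loads between treatments. If you can't redo anything, analyze the protocols separately, with and without that family, since it could be masking a treatment effect.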